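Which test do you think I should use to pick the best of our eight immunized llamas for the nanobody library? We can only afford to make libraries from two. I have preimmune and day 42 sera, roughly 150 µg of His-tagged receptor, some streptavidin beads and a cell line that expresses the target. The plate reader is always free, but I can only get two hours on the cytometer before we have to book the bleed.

I would rank all eight by ELISA, then use the cytometer slot to choose the two whose sera best recognize the receptor on cells. Native binding matters most, and ELISA alone can favor antibodies to the tag or misfolded protein.

Coat at 1 µg/ml, 100 µl per well, which uses about 10 µg per plate. Run preimmune and day 42 sera in fourfold dilutions from 1:100, with an unrelated His-tagged protein as a control. If you can get it, use a secondary specific for llama heavy-chain IgG2/IgG3 or VHH, since total IgG includes conventional antibodies that will not contribute to your library.

For flow, stain before your slot starts. Test both bleeds from all eight at 1:100, 1:1,000 and 1:10,000 on expressing cells, and at 1:100 on matched negative cells, with a viability dye and a secondary-only control. Those roughly 65 samples should fit, but run the ELISA leaders first. Pick the two with the strongest specific gain over preimmune, using heavy-chain titer to break ties.

If the slot falls through, a cell ELISA on the plate reader is a reasonable substitute. The streptavidin beads are only worth using now if direct coating damages the receptor, so otherwise save them and the remaining protein for panning.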